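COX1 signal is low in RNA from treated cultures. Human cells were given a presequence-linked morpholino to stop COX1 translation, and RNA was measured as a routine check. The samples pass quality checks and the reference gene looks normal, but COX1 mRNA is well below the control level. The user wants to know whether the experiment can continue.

A morpholino that blocks COX1 translation can rapidly and strongly lower COX1 mRNA in cultured human cells, even though it cannot cleave RNA. Assuming toxicity or an off-target effect may therefore waste a valid experiment. Work through these checks.

1. Review the design and dose. Aim within roughly the first 40 nucleotides, and titrate from about 2 µM conjugate with an endosomal delivery reagent.
2. Verify silencing by labeling new mitochondrial proteins under emetine. This is the decisive check. Expect reduced COX1 synthesis within three hours, but allow days for total protein to decline.
3. Follow RNA from a few hours to 72 hours. Compute 2^(−ΔΔCt) against a nuclear reference and several untargeted mitochondrial transcripts, and measure mitochondrial DNA copy number. Assess specificity within 48 hours, because other transcripts can slip later.
4. Add a morpholino that binds about 200 nucleotides in, and confirm that translation continues. It should spare the RNA. Unlike a scrambled control, it separates binding from blocking.
5. Measure synthesis and RNA after thiamphenicol, both alone and with the blocker. Depletion by the drug but not the internal control suggests dependence on translation, and combined treatment can increase the loss. For unknown reasons, ribosome inhibitors lower this mRNA in some labs and raise it or leave it unchanged in others. A drug that fails to lower it does not by itself discredit the morpholino.
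6. For ribosome-binding assays, harvest early and divide the bound fold change by the input fold change, so that missing RNA is not counted as failed loading.

Continue if synthesis is selectively blocked, COX1 mRNA falls against both reference types, DNA is stable, and the internal control has no effect.

Do not try to reproduce the loss in isolated mitochondria, where silencing leaves RNA unchanged. The evidence comes from one human line and transcripts differ, so measure each target yourself. Another target may be silenced with no RNA loss. Degradation remains an unproven explanation that requires half-life measurements.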